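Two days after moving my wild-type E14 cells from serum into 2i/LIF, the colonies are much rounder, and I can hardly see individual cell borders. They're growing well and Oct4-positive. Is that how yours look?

I don't have cultures of my own, but that is just how healthy E14 cells should look in 2i/LIF. The flatter, mixed colonies you see in serum tighten into smooth, bright domes, with cells packed so closely that their borders disappear. Two days is a normal time to see this, and with good growth and Oct4 staining, there is nothing to fix.

Carry on with 1 µM PD0325901, 3 µM CHIR99021 and your usual LIF, feeding every day or two. Split every two or three days, at around 1:5 to 1:10 or 15,000 cells per cm². Go by colony size rather than confluence, because domes hold more cells than their footprint suggests and start to suffer once their centres darken. Accutase works well, and if you're in serum-free N2B27, dilute it and spin it out before replating. You may see some death over the first couple of passages as the more differentiated cells drop out, which is also normal.

The thing to watch is attachment, as round colonies hold on to gelatin loosely. Add warm medium gently down the wall, and check that you aren't aspirating colonies when you feed. If they start lifting, use plates coated with laminin or fibronectin at about 10 µg/ml. This is particularly helpful on glass, where staining washes can strip the colonies off.

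Give them about three passages before experiments that need a settled naive state, since gene expression and DNA methylation take longer to adjust than shape does. Oct4 is expressed in both media, so if you want to document the switch, uniform Nanog staining is more informative. Keep some early serum-grown vials frozen too, because prolonged culture in 2i can erode imprints.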